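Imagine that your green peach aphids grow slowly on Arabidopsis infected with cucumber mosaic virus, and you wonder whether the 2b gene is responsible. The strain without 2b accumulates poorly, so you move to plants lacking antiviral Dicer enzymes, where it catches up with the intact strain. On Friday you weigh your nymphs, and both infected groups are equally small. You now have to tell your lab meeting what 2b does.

You cannot say yet, because the mutation that matched the titers may also have changed why aphids stay small. Run both viruses and mocks in both hosts. Record phloem ingestion electrically, then move the weighed nymphs to healthy plants and compare their growth rates with those of matching transferred mocks. Eating less and then recovering indicates deterrence. Eating at least normally without recovering indicates toxicity. Other outcomes are ambiguous. Now ask which treatment behaves like intact virus in wild-type plants. If the deletion strain does at restored titer, that mechanism needs no 2b trigger.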